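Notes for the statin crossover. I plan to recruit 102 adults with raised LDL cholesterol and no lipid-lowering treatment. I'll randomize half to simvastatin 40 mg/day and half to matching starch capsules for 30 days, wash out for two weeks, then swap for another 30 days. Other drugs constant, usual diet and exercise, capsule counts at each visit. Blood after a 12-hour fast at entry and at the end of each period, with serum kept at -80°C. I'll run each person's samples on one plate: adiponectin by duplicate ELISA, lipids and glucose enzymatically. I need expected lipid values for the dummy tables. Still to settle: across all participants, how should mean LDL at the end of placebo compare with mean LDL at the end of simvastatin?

Let's draw the two sequences and mark when blood is taken. The group to think about takes simvastatin first, because any lingering effect would lower its placebo LDL and shrink our treatment difference. Simvastatin and its active metabolites clear within hours to a day or so. The biological effect lasts longer, since hepatic LDL receptors must return to their usual level and circulating LDL must build up again, but LDL turns over in a few days and largely recovers within two to four weeks.

Now we count the actual interval. We sample after 14 days of washout plus 30 days of placebo, so these people have been off the drug for 44 days. Even if a tenth of the effect survived, it would affect only half the participants and reduce our overall difference by 5%, or about two percentage points of LDL lowering. The real residue should be much smaller. Thirty days is also long enough for essentially the full statin response.

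We are recruiting people for high LDL, so their later readings may fall a little through regression to the mean. That affects comparisons with entry, but it applies equally to the two end-of-period measurements, and randomized order balances any general drift over time.

We should therefore expect mean LDL to be clearly higher after placebo, with the simvastatin mean roughly 35–40% below it. Equivalently, the placebo mean will be about 1.6 times the simvastatin mean. For rough dummy values, if entry LDL is 4.4 mmol/L (170 mg/dL), we can put 4.3 mmol/L (166 mg/dL) after placebo and 2.7 mmol/L (104 mg/dL) after simvastatin, a paired difference of about 1.6 mmol/L. Relative to placebo, we can also pencil in total cholesterol 25–30% lower, triglycerides 10–20% lower and HDL about 5% higher.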